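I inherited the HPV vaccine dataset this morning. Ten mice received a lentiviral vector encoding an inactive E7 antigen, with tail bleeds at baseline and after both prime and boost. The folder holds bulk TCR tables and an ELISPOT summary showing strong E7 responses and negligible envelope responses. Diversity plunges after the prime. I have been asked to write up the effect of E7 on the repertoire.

My first need is to find out whether anyone sequenced mice given empty vector. Baseline alone won't do, because each injection delivered particles and production residues too. Those preparations can cut diversity something like tenfold without any insert. The quiet envelope wells don't reassure me, since they cover one protein and one cytokine. Support for that magnitude is slim, so I need our own number.

I'll request controls matched in production, dose, route and timing, with the same bleeds. After downsampling everything equally, I'll take D = exp(−Σ p ln p) over clone frequencies and get log10(D_after/D_before) per mouse. Only what exceeds the control change can go under E7.

If the drops match, I won't call the vaccine a failure. I'll total frequencies in bins split at 0.01%, 0.1% and 1%, watching the top bin especially, and look for V/J skews absent from controls. Any gap must stand out against mouse-to-mouse scatter.

Until then, my draft will say that diversity declined after immunization and that these data cannot separate E7 from vector. The ELISPOT gets its own paragraph.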